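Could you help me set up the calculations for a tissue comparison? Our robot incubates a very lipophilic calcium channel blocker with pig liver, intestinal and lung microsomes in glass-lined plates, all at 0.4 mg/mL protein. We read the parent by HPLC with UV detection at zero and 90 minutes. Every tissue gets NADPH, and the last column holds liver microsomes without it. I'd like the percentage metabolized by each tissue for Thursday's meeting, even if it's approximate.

Rerun the plate with no-NADPH wells for every tissue, and on Thursday show only parent recovery for intestine and lung, marked "fraction metabolized undetermined." Liver can be assessed against its own control.

A lipophilic drug's background loss can differ by tens of percentage points between preparations, even with glass and equal protein. Subtracting the liver value could generate all the apparent lung turnover or conceal real intestinal activity, so an approximate figure is not defensible. Evidence on these differences is narrow and their cause is unsettled. Your new wells will show whether they affect this drug.

1. Lay out replicates of each tissue with and without NADPH, plus microsome-free blanks. If you add recombinant enzymes, include non-expressing host microsomes with NADPH.
2. Sample at zero and several later times, including early ones. Compare parent with the amount dispensed to catch immediate losses. Limit contact with plastic tips and reservoirs, and extract every well identically. An equal volume of acetonitrile may not recover everything.
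3. For each tissue, compute percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call any difference within replicate scatter unresolved.
4. Where background loss or scatter rivals depletion, rely on metabolites quantified against authentic standards. Check the drug stock for metabolite impurities first. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Treat it as a lower bound, since products may adsorb or escape detection.
5. Compare rates only over times when product rises linearly, because one tissue may plateau before another.
6. Check that products roughly account for depletion. List any large gap as unexplained loss, and give both measured and nominal drug concentrations.

You can return to one control column only after demonstrating equal recovery across the tissues.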